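Mice carrying human antibody receptors are meant to reveal whether human antibodies protect against tuberculosis. Yet even untreated, they can have fewer lung bacteria than ordinary mice at the customary two-week endpoint. The reason is unknown, but it may leave less room to see protection.

The yeast X-33 is meant to provide a wild-type reference. It carries a faulty histidine-making enzyme from its mutagenized ancestry, however, so growth measured without histidine understates what the species can do. In both cases, the stock departs from normal before the experiment begins.

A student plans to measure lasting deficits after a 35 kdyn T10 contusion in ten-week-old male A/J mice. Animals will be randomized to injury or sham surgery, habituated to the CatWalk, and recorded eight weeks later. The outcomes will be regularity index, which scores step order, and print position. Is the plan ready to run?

The outcomes presume a normal starting point that nobody has verified in this line. When a stock's own traits have already shifted a measure, they can imitate an effect or crowd one out.

| Stock | Existing trait | Risk |
|---|---|---|
| Humanized mice | Low early bacterial counts | Protection is missed |
| X-33 | Weak histidine synthesis | Slow growth is taken as maximal |
| A/J mice | Regularity near 50%, abnormal print position | Injury is missed |

The cases share a pattern, though their biology differs. The student's groups are likely to look alike, probably because the shams already score so badly. No supplement is known to fix this as histidine does for the yeast, so the outcomes need changing before the work starts.

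Which ones to use is a fact to learn about A/J mice: their lasting deficit appears in paw support. Make girdle support primary, calculated as 100 × time on only the forepaws or only the hindpaws / total time analyzed, with four-paw support secondary. Pilot both at eight weeks. Then average at least three uninterrupted crossings per mouse, compare with concurrent A/J shams using two-sided tests, and check that differences survive adjustment for speed.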